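## Euthanasia can silence the flow response

In excised rat carotid arteries, euthanasia with the sodium pentobarbital product Pentoject almost abolishes flow-evoked endothelial Ca²⁺ signalling, despite washing. Euthatal, another brand, preserves it at the same dose, so brands are not interchangeable.

After Pentoject, about nine in ten cells still respond to acetylcholine. It is therefore unsafe to take this viability test as proof of normal endothelium, or to read the missing response as natural insensitivity to shear.

## Preparing responsive arteries

1. Kill rats by approved CO₂ overdose, which leaves a normal flow response. Euthatal at 200 mg/kg intraperitoneally also works.
2. Prepare fresh saline at pH 7.4 containing (mM) 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂. Omitting pyruvate lowers peak responses by about a quarter, but including it does not rescue Pentoject tissue.
3. Pin carotids open and load with 5 µM Cal-520/AM (0.02% Pluronic F-127, 0.35% DMSO) for 30 minutes at 37 °C.
4. Wash, then equilibrate for 30 minutes at room temperature.
5. Mount face down on 200 µm spacers in a chamber 1.5 cm wide.
6. Image at 10 Hz during flow at 1.5 ml/min, repeating after 20 minutes.

## Why acetylcholine can mislead

An applied agonist tests only its receptor and later steps. Something in Pentoject, perhaps an excipient, may block flow-triggered release of endothelial acetylcholine, a step that applied acetylcholine bypasses. Alternatively, pentobarbital itself may be the inhibitor, with brands leaving different amounts in the artery, so Euthatal might fail with another dose, route or timing. CO₂ avoids the problem either way.

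## Checking a different preparation

Apply flow and then 100 nM acetylcholine, proceeding if both work and checking damage or dye loading if both fail. If only flow fails, verify perfusion and pyruvate, then try CO₂-killed animals, and examine shear and the preparation if the response stays absent.

## Where this applies

The suppression occurs in opened carotids from male Sprague–Dawley rats aged 10–12 weeks given Pentoject at 200 mg/kg intraperitoneally. Responses to a TRPV4 agonist persist, and effects on dilatation and nitric oxide production are unknown. Other brands, batches, anaesthetic doses, vessels, species, females, higher shear and prolonged washout are untested, so treat suppression there as possible.

For endothelial flow studies, avoid Pentoject and use CO₂ by default, with Euthatal as described above as a working alternative.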